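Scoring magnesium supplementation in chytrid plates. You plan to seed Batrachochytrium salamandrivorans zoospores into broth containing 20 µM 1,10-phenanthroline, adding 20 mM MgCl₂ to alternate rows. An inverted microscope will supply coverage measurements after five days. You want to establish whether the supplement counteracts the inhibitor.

The usual approach is to score and discard the plate, but magnesium's benefit appears only afterwards, as partial recovery. Give every well the same change to plain medium on day 5 and measure again on day 9. Include 4 and 100 µM chelator to bracket the informative dose.

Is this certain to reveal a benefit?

No. It is established for one strain in broth, and only at 20 µM among these doses. Check yours against chelator-only rows, and report improved recovery if the supplemented rows pull ahead.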